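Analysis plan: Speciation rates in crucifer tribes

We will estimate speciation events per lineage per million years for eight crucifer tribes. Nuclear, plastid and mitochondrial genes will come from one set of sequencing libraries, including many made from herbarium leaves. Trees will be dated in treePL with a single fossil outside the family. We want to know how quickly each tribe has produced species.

Dated trees arise from a chain of decisions: reads yield incomplete gene sets, sparse samples are dropped, genes are aligned, and branch lengths are converted to time. Bootstrapping holds those decisions fixed. For one plant family at least, single-fossil treePL analyses of the same reads can disagree by about 15–20 million years within a genome whose backbone stays almost constant. Rates inherit such shifts, since shortening all times by 30% raises them by about 40%.

We will therefore date each genome separately. Wherever recovery is incomplete, we will require 15%, 50% and 80% of genes per sample in turn. Filtering moves that family's mitochondrial age, and our runs will test whether it affects the other genomes. Because the strictest cutoff can remove over half the species, we will recalculate sampling fractions each time.

We will also date a gene subset aligned with and without codon awareness, holding topology and settings constant, and separately vary smoothing and calibration bounds.

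Each tribe's rate will be reported as a range across the chronograms for each genome.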